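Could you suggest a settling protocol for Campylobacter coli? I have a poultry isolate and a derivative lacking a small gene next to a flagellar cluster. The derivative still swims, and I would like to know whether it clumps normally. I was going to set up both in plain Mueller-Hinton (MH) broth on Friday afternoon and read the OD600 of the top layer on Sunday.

That reading alone could miss a partial defect. In C. jejuni, the cjridA mutant repeatably settles less than its parent at 24 hours in MH with 0.002% Tween-20. Plain MH, PBS and two-day readings seem to obscure this, though that isn't firmly documented. Start with the Tween-20 broth at 24 hours, alongside parent and aflagellate controls. It is unproven for C. coli, so also compare all three media at 2, 6, 24 and 48 hours in separate tubes. Keep a plain medium if it shows a gap, and turn to motility and microscopy if nothing does.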